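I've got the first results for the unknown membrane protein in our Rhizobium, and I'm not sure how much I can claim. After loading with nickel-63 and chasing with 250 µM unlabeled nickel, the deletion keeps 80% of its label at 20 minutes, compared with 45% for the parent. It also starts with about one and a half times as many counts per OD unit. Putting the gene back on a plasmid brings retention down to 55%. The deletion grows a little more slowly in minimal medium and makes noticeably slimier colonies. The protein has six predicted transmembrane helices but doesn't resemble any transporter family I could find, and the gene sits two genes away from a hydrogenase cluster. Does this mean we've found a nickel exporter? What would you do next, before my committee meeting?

You have a good candidate, but not yet an exporter. I'd tell the committee that the gene reduces nickel accumulation and promotes its release, with substantial complementation. The main alternative is that the extra slime binds nickel. Altered nickel storage or delivery to hydrogenase is also possible, while six helices and a nearby cluster don't establish transport.

In order, I would do the following:

1. Repeat with three independent cultures and empty-vector controls, comparing buffer washes with 1 to 5 mM EDTA washes. If EDTA erases the difference, suspect surface binding. Normalize to protein, since slime distorts OD.
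2. Sample at 0, 2, 5, 10, 20 and 40 minutes, adjusting loading to match starting counts. Include a chase on ice, where active export should largely stop, and check viability at 250 µM.
3. Compare growth across nickel concentrations, with cobalt and zinc for specificity. Nickel sensitivity rescued by the plasmid would support export. Note whether the plasmid also corrects the slime. If 250 µM is near or above the deletion's half-inhibitory concentration, the chase itself might exaggerate retention by inhibiting the cells or diluting their internal label. In that case, repeat at about a tenth of that concentration, still well above the tracer, and check total nickel by ICP-MS before and after.
4. Run the predicted structure through Foldseek, which can find relatives that sequence searches miss.

If time is short, do the wash and sensitivity tests. Propose expression in an E. coli rcnA mutant and hydrogenase assays next, with transport in everted vesicles or proteoliposomes as the direct test.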